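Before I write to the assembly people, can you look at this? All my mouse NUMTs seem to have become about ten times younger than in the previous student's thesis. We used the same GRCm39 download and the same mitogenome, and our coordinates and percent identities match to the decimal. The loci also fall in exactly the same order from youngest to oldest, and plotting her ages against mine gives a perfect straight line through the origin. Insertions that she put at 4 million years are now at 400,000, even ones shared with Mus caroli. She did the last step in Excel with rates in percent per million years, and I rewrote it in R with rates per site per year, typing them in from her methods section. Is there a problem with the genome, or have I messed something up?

The genome is fine, so hold off on that email. Matching identities and a perfect line through the origin mean that one constant differs in the last step, most likely a rate entered ten times too high in R. Her ages are also more plausible, since insertions shared with Mus caroli should predate a split several million years ago.

1. Check the conversion. A rate of 1% per million years is 0.01 per site per million years, or 1e-8 per site per year. Typing 10e-9 when you mean 1e-9 is an easy way to gain a factor of ten.
2. Compare her methods with the actual spreadsheet cells. If your conversion is right, the thesis may contain a typo, so confirm the rate in the paper she cites.
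3. Work one locus by hand. For example, a distance of 0.04 at a combined rate of 1e-8 gives 4 million years, whereas 1e-7 gives 400,000. Check that the script divides years by 1e6 to report millions.

If the slope isn't exactly ten, also check whether you both treated the rates as per lineage or pairwise, which can add a factor of two. Once it's fixed, enter the rates in her units, convert them in code, and keep that locus as a test.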